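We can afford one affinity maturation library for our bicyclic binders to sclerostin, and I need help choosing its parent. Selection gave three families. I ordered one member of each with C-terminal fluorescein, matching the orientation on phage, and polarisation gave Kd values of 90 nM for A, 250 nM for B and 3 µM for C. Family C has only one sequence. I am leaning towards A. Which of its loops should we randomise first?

All three affinities come from peptides carrying dye at the same single position, so your choice of parent is still open. Matching the phage orientation offers no guarantee, since fluorescein and its linker might obstruct binding where a fusion did not. C could already be a nanomolar binder, and you might spend your only library bringing A up to its level. Evidence for errors this large is limited, and C may really be weak, but you can check directly.

Order all three without dye and measure them by surface plasmon resonance. That suits this case better than competition against A, because the families might bind different sites. Choose the parent from those affinities.

Also order N-terminally labelled versions with short spacers, and titrate sclerostin into about 1 nM of each. For screening the matured hits, adopt a tracer from the chosen family whose Kd lies within a few-fold of its unlabelled value. We can decide which loop to vary once we know which peptide deserves the library.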